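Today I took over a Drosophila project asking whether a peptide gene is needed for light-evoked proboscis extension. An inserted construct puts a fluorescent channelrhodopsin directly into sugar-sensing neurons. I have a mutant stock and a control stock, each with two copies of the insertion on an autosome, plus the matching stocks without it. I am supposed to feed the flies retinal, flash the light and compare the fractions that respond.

Two copies might harm these neurons, as homozygous wzIs30 sometimes harms worm HSNs. If my mutant is more vulnerable, the control will not cancel the damage, and I could mistake it for lost signaling. This insertion may be harmless, so I should check. I will cross transgenic males to matching nontransgenic virgin females in each background, then compare neuronal morphology and baseline behavior at one and two copies. If two copies do harm, I will assay the heterozygous offspring. Should mutant neurons still look abnormal, I cannot attribute weak responses to signaling alone.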